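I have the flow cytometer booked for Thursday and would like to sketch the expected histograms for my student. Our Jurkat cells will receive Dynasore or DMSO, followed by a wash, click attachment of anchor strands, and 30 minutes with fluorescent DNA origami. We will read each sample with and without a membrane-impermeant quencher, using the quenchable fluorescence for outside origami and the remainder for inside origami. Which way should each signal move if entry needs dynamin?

Cells pretreated with an endocytosis inhibitor can bind fewer DNA particles as well as take fewer in, even when the anchors are clicked on. Sketch both signals below DMSO, leaving the size of the outside drop open. Drawing an outside increase would assume that attachment is unharmed. Origami also keeps arriving from the medium, so there is no fixed total to redistribute.

Check quenching efficiency, gate on live single cells and subtract autofluorescence. Then calculate S = Dynasore outside / DMSO outside and I = Dynasore inside / DMSO inside. An I far below S points to impaired entry. If the two are close, poorer attachment might explain your whole shift.

Uptake does not scale directly with binding, so add DMSO tubes containing a dilution series of origami. Plot inside against outside fluorescence, and see whether the Dynasore samples lie beneath that curve before invoking dynamin.

This expectation rests on limited evidence from other cells and particles. You can test it in yours by comparing binding at 4 °C after each pretreatment.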